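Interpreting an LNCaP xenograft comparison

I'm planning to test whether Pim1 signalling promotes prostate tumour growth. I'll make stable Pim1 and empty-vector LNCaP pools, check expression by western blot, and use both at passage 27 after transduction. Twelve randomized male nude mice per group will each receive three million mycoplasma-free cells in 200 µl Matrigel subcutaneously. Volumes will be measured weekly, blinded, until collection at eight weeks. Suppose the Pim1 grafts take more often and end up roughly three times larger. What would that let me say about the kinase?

LNCaP cells establish slowly and inconsistently in nude mice, even with Matrigel and male androgen levels, so the model leaves room to detect improvements in both take and growth. Pim1 is constitutively active and regulated largely through its abundance, so raising its expression is a reasonable way to increase its signalling. Stable pools average over many integration sites. LNCaP does drift in prolonged culture, but your pools share a parent and passage number, which makes drift a much less likely explanation for a threefold difference than the gene you introduced.

Your result would therefore support the conclusion that Pim1 overexpression promotes the establishment and growth of LNCaP tumours in male nude mice. Report take rate separately from volume among established tumours, so that failed grafts don't inflate the size difference, and use the weekly curves to distinguish earlier onset from faster growth. That would be good evidence for your hypothesis in this model. The further claim that the effect requires catalytic activity would need a kinase-dead Pim1 comparison.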